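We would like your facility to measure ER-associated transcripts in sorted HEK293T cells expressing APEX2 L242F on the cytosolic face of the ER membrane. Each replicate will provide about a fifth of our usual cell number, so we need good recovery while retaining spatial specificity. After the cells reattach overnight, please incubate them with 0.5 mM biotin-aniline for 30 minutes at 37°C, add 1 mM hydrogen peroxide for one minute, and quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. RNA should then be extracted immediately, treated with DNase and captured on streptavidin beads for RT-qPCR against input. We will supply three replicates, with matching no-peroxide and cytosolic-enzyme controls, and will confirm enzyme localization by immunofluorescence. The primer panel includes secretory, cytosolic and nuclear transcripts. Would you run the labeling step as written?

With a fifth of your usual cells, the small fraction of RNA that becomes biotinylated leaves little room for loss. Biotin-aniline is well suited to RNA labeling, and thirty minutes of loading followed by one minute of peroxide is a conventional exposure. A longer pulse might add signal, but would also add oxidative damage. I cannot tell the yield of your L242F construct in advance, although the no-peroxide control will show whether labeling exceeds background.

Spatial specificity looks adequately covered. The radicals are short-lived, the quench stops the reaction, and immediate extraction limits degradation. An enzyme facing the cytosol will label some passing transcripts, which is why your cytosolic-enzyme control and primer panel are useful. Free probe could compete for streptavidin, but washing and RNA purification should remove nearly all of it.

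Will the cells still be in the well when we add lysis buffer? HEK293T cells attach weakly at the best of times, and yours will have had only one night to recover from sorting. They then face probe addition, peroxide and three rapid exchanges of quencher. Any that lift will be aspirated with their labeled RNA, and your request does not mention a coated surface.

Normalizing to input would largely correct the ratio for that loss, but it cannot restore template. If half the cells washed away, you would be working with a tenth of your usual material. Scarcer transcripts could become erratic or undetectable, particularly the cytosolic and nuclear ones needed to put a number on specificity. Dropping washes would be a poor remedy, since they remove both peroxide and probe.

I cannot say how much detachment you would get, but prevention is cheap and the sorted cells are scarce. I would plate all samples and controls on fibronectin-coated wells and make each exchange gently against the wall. Keeping the cells only preserves whatever RNA was labeled, which leaves the matter of whether 0.5 mM probe labels enough of it. That concentration is inherited from protein labeling with biotin-phenol. A small body of experimental evidence with APEX2 in HEK293T cells indicates that it limits RNA yield, and that 5 mM biotin-aniline recovers more without evident loss of spatial specificity or appreciable toxicity from the probe itself. Nothing in your protocol would predict this, and it does not extend to biotin-phenol, which captures more off-target RNA at that dose.

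I cannot promise a particular gain, and 5 mM is not a proven optimum. A small comparison of 0.5 and 5 mM on spare expressing cells would show whether secretory transcript recovery rises while its ratio to nuclear transcript recovery holds.

I would therefore change the labeling step to 5 mM biotin-aniline for 30 minutes at 37°C, in the samples and both controls. We would use the coated wells and gentle exchanges, and keep your one minute of 1 mM peroxide and all three quenches.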